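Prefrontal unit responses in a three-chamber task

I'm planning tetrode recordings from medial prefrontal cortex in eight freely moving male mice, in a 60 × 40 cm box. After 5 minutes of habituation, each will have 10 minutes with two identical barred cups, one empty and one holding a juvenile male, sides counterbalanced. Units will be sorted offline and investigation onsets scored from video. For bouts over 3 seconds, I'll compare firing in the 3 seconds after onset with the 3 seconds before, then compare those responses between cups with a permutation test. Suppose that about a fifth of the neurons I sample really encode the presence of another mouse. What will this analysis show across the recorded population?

The cups do more than hold the stimulus: they provide novelty, whisker contact and something to sniff. Because they are identical, these responses should largely cancel, while counterbalancing limits a systematic side preference across animals. Individual position-sensitive cells may still contribute. If the bars are metal, contact can also create electrical transients, but these would have to survive spike sorting and differ between cups to mimic social responses, which is unlikely for well-isolated units.

The bars also let odour and sound escape, so some neurons may begin responding during the approach, reducing the change measured at onset. Erasing the effect would require firing to be as strong beforehand as during close investigation. That is unlikely for most cells, since contact supplies much stronger social cues.

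The analysis should therefore reveal a minority of neurons responding differently to the occupied cup, some with increases and others with decreases, while most show no difference. The detected fraction will probably be somewhat below a fifth because qualifying bouts are limited, especially at the empty cup. As a rough illustration, 50–80% power at a 5% threshold would flag 14–20% of units, including about 4% as false positives. The population average may change little because opposite responses offset each other.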